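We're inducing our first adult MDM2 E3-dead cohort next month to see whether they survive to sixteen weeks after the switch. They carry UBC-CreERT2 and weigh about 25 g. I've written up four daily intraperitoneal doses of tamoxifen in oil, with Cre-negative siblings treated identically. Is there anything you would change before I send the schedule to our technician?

Change the route to subcutaneous, once your animal protocol covers it. With p53 primed, oily tamoxifen in the abdomen can cause severe intestinal injury in mutants alone. The siblings would stay healthy, and you could mistake a survivable genotype for a lethal one.

Inject 3 mg under the back skin on day 1, then 2 mg on days 2–4, and weigh daily. Recombination should be comparable, but confirm induction by allele-specific PCR and p53 staining. This advice rests on few mice, so try a handful first, examining their intestines on days 5 and 10.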